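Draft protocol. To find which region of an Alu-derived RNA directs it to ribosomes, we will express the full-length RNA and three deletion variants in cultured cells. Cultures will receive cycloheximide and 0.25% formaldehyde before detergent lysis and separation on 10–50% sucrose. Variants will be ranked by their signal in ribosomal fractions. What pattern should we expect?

Comments. The ranking counts only binding that lasts through sample preparation. Handling can undo fragile contacts, making true binders indistinguishable from nonbinders. In bacteriology, EDTA added to help a probe reach the cell wall can erase labelling of some species, possibly by removing the surface material it recognises.

Here the threat comes from lysis and centrifugation, with little cross-linking to resist them. All four RNAs may run mostly light, concealing the region you want. A labile RNA can need several times your formaldehyde dose, although the evidence comes from a single RNA. Calibrate with the full-length construct:

1. Fix for 10 minutes at room temperature with 0, 0.5, 1 and 2% formaldehyde, plus one higher dose. Anticipate needing about 2%.
2. Quench with 100 mM glycine, wash, add detergents and sonicate on ice. Fixed polysomes remain detectable.
3. Divide signal at 40S and heavier by total signal.
4. Accepting broader peaks, adopt for all variants the dose where retention plateaus, or the last that permits efficient lysis.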